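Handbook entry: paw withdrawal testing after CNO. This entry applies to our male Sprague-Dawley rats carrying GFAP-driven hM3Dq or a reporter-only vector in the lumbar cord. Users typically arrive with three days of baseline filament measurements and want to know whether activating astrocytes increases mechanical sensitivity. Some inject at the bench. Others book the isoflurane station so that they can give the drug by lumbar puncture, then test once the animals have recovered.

A quick experiment at the isoflurane station could wrongly show that astrocytes have no effect. Touch and movement during the first minutes of activation appear to make pain-pathway synapses stronger, whereas activation without them makes the synapses weaker. An animal that sleeps through those minutes may never become hypersensitive, however alert it is at testing.

1. **Dose awake and release immediately.** Give habituated rats 3 mg/kg CNO intraperitoneally. This step matters most, because it lets normal sensory input coincide with activation.
2. **For spinal delivery, implant a catheter days ahead.** This separates anesthesia from dosing. Pilot the route, since intrathecal dosing and very brief or light anesthesia remain untested.
3. **Use one handling routine and film at least the first 15 minutes.** Differences in activity may alter the outcome.
4. **Give every anesthetized cohort an awake-dosed partner cohort.** Include reporter-only rats given CNO in both. Anesthetizing all groups equally would just risk losing the effect everywhere. Dose sleeping rats through a preimplanted cannula to limit touch.
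5. **Write down your prediction.** After anesthesia throughout that early period, expect near-baseline values on all test days. Synaptic weakening need not produce analgesia.
6. **Test near 1.5, 4.5, 24 and 48 hours.** These times cover the expected drop and recovery.
7. **Subtract twice.** Take each rat's change from baseline, then the hM3Dq mean minus the reporter mean, to remove nonspecific effects. Compare this value between dosing conditions, with group sizes based on pilot scatter.
8. **Audit any null.** Confirm expression and sensitization in the awake cohort. In separate animals at 90 minutes, c-Fos should mark more Pax2-positive inhibitory neurons and fewer presumed excitatory neurons after anesthetized dosing than after awake dosing.

The sensory explanation is provisional and comes mostly from electrophysiology. Repeat the comparison before applying it to females, chronic pain models or other activation methods.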